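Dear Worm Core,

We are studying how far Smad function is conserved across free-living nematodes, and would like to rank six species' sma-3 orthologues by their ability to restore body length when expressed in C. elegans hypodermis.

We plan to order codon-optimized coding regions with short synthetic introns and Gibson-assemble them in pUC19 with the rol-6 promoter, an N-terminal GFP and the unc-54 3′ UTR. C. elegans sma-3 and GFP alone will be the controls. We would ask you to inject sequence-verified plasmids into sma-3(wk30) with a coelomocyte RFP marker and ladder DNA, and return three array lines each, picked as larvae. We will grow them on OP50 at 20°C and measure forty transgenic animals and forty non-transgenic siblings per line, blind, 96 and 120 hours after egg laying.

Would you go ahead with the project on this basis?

Much of this design suits the comparison. SMA-3 acts in the hypodermis to control body length, and codon optimization with introns reduces differences in expression between species. An N-terminal GFP leaves the C-terminal phosphorylation site free, with the C. elegans fusion testing whether the tag is tolerated. Arrays vary in dose and are mosaic, but three lines each and non-transgenic siblings should support a coarse ranking.

The main difficulty appears when a hypodermal cell is followed through to measurement. The rol-6 promoter belongs to a cuticle collagen gene, fires in pulses around the larval molts and largely falls silent after the last one. At 20°C, that molt comes roughly 55 to 65 hours after egg laying. Animals measured at 96 and 120 hours will therefore have spent roughly one and a half to two and a half days making little new SMA-3. Yet worms continue to lengthen as adults, and this pathway contributes to that growth, partly through hypodermal endoreduplication.

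Adult length would thus reflect larval rescue plus whatever the leftover protein can sustain. An orthologue that signals well but turns over quickly could rank below a weaker, more stable one. The C. elegans control would not necessarily expose this, because length gained as a larva persists and could look like satisfactory partial rescue. Arrays sometimes express outside the expected window, but such leakage would vary between lines. The coelomocyte marker shows only that the array is present, and stable free GFP could keep glowing after the fusions have disappeared.

The project should go ahead with one change and one precaution. Before assembly, replace rol-6 with a hypodermal promoter active in both larvae and adults, such as that of vha-7. Then test the C. elegans construct first, confirming rescue and nuclear GFP at 96 and 120 hours before injecting the rest. Adult decline of rol-6 expression is very likely, and although its effect on the ranking is less certain, the risk is cheaply avoided now.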